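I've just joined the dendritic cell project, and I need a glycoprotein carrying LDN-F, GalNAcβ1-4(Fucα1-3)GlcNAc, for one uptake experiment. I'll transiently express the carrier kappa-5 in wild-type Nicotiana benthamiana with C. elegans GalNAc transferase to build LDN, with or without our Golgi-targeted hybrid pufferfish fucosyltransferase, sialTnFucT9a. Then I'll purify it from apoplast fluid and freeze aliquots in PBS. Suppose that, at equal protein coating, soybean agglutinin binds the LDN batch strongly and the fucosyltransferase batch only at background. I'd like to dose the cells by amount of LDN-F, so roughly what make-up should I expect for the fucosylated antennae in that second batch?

Kappa-5 reaches the later Golgi with terminal GlcNAc on some antennae, and the worm enzyme converts a portion to LDN. The fucosyltransferase prefers that disaccharide to bare GlcNAc, so its immediate product should be LDN-F. Wild-type plants also add core fucose and a little Lewis a, but the former is not antennary and the latter should be minor.

The protein then sits in the apoplast, potentially for days, alongside glycosidases that accompany it into the harvested fluid. Plant beta-hexosaminidases can remove terminal GalNAc as well as GlcNAc. Acting on LDN-F, they would leave Fucα1-3GlcNAc, an antenna that is still fucosylated but is no longer your ligand. The neighbouring fucose may slow cleavage, although I would not assume full protection over so long an exposure. Strong lectin binding in the control shows that some GalNAc survives, without showing what fraction. Purification on the carrier will keep intact and trimmed forms together, and freezing in PBS should change neither.

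Soybean agglutinin cannot separate these outcomes. Its signal falls when fucose masks LDN, and it is equally absent when GalNAc has been removed. Equal coating excludes a loading explanation, and the paired batches make it likely that fucosylation worked and little unmodified LDN remains. Background binding nevertheless says nothing about how much LDN-F stayed intact.

This matters at the cells, because counting every fucosylated antenna as LDN-F risks overstating the dose, and the truncated structure need not engage their lectins in the same way.

Expect a mixture of intact LDN-F and GalNAc-less Fucα1-3GlcNAc, with little plain LDN. Plan on roughly half being intact, though that is a low-confidence estimate and trimming remains an unproven risk in this batch. Set the dose from quantitative LC-MS/MS of glycans released from one thawed aliquot, using PNGase A because plant core fucose blocks PNGase F.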